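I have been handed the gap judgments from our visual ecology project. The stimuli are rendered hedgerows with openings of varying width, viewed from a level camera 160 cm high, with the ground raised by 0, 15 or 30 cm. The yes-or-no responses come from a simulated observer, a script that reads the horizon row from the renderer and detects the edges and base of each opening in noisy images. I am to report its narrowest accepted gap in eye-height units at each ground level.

People viewing a depicted scene can feel that their eye level lies well above or below the vanishing point, and that level can climb when the ground is raised. With human responses, then, camera height minus ground rise might be the wrong denominator. I would have each person set a line to their apparent eye level in every scene, and I would report ratios based on both measured and geometric height.

These responses, though, come from a script that takes its horizon directly from the renderer. Its eye level is at the vanishing point by construction, and raising level ground does not move that row. There is no separate perceived level to measure, so ordinary subtraction is right.

That gives eye heights of 160, 145 and 130 cm. For each ground level, I will fit the proportion of yes responses against gap width, take the 50% point and divide by the matching height. I will bootstrap the trials for confidence intervals and report the three geometric ratios.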